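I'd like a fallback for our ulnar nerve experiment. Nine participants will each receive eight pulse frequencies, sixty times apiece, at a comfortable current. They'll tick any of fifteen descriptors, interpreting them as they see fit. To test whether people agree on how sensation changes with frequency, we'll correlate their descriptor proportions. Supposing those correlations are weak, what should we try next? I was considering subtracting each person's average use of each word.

Too few trials would be the usual suspect, but sixty repeats should hold each proportion's standard error to about 0.065 at worst.

I'd look instead at the assumption that a label does the same job for everyone. When observers attach their own meanings to labels, they can respond to the very same transition and leave no overlap in the record.

Two of your participants could both feel a change at the fourth frequency, one trading "knocking" for "vibrating", the other "throbbing" for "tingling". Their correlation would be low, and you might wrongly decide that frequency acts differently in each person. Subtracting averages can't repair this, because the rises and falls still belong to different words.

What to try next is measuring how far apart the frequencies lie in each participant's own descriptions, and correlating those distances between participants. Using perceived trials only, run principal component analysis on each person's table of proportions, centered and unstandardized. Retain 95% of the variance, and calculate the 28 Euclidean distances between different frequencies. Average Pearson's r over all pairs of participants, and get a confidence interval by jackknifing people, since the pairs aren't independent.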